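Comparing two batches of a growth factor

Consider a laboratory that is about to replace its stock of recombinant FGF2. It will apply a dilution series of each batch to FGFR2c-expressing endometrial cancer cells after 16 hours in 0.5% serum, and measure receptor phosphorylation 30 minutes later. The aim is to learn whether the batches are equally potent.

Starvation can mislead when the question concerns a cell's own signaling, because it can suppress endogenous FGF2 and basal phosphorylation in such cells. That outcome varies between laboratories, so anyone seeking an autocrine loop should check both measures in full and low serum.

Here, the ligand of interest comes from a pipette. Starved cells still respond strongly to it, whereas high basal activity in full serum could obscure a difference between batches. The laboratory should starve as planned, include wells without ligand, and compare the concentrations that give half-maximal responses.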